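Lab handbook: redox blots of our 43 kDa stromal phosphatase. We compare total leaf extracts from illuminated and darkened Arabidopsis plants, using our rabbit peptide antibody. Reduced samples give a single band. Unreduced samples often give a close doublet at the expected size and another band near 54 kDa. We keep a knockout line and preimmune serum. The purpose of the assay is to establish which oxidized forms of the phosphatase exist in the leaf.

Treat the 54 kDa band first as possible Rubisco large subunit (RbcL). Omitting reductant can increase nonspecific signal on RbcL, so disappearance on reduction does not prove a complex. The evidence is limited and the mechanism is unknown, so check each antibody.

1. Extract in acid and alkylate free thiols, then split each extract into reduced and unreduced aliquots. Trapping preserves the leaf's thiol state, but it does not identify a band.

2. Stain the membrane for total protein and overlay the antibody signal. Provisionally call anything matching RbcL in position and shape background. A plausible mass is little help, because our target plus a thioredoxin would run there too.

3. Run unreduced knockout extract beside unreduced wild type. This is the most important step, because a reduced control cannot reveal this background. A band that persists in the knockout is off-target. If knockout tissue is unavailable, try preimmune serum, an unrelated antibody and secondary antibody alone, or deplete Rubisco.

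4. Check whether the monomer weakens as the upper band appears. A strong new band without monomer loss favors background, although forms can differ in transfer and detection.

5. Examine the doublet separately. An intramolecular disulfide usually speeds migration slightly, and reduction should collapse the pair. Test whether darkness or infiltrated peroxide (about 50 mM for one hour) favors the faster form and whether DTT (5–10 mM) favors the slower one. A variant lacking the cysteines should not shift.

6. Inspect the uncropped blot at high sensitivity for other linked species. Pursue partners only once a band is shown to contain the phosphatase. A real complex could comigrate with RbcL.

7. Measure abundance or phosphorylation on reducing gels, which give sharper bands and less background.

8. Until controls are complete, report that the upper band may reflect nonspecific detection of RbcL and was not interpreted as phosphatase. This leaves open whether the phosphatase forms disulfides.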